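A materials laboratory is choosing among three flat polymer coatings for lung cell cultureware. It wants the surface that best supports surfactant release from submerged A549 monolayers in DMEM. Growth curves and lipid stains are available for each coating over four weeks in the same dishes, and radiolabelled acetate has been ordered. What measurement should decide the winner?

Most people would first assay the oldest, most lipid-rich dishes, assuming that they have matured. The origin of the signal shows why that misleads:

Medium lipid counts = cell protein × secretion per unit protein + lipid shed by dying cells.

Dividing by protein therefore estimates secretion only when shedding is small. In unpassaged A549 cultures, secretion per unit protein crests at about one week. Later, metabolism weakens and death increases, with phosphatidylglycerol synthesis almost absent by day 25. Arrested growth, stored lipid and returning SP-A can all accompany this deterioration, so a late assay could reward the coating with the most leakage.

It follows that the comparison belongs early. Seed 3,000 cells/cm², supply 0.5 µCi/mL carbon-14 acetate without serum on day 5, and extract on day 7. Score each surface as lipid counts/mL × medium volume ÷ cell protein. Assess death with annexin V and propidium iodide in unlabelled duplicates.

The peak is only loosely established, and coatings may alter crowding, so include harvests on days 4 and 10, each after 48 hours of labelling.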